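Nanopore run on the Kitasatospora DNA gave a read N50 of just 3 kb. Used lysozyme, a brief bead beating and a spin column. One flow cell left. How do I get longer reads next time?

Drop the bead beating, the likeliest cause of shearing, and replace the column too.

1. Harvest young mycelium grown with 0.5% glycine, which weakens the wall.
2. Digest with 2 to 5 mg/mL lysozyme and RNase A at 37 °C for an hour, adding achromopeptidase if it resists, then 1% SDS and 0.5 mg/mL proteinase K at 55 °C for two hours.
3. Add NaCl to 1.25 M, extract gently with chloroform and spool from isopropanol. Wash in 70% ethanol, dissolve overnight and use wide-bore tips. A gravity-flow Genomic-tip also works.
4. Remove small fragments with a Short Read Eliminator kit, then use the ligation kit with Long Fragment Buffer.

Only commit the flow cell once most DNA exceeds 40 kb by TapeStation or pulsed-field gel, with A260/280 near 1.8 and A260/230 around 2.0.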